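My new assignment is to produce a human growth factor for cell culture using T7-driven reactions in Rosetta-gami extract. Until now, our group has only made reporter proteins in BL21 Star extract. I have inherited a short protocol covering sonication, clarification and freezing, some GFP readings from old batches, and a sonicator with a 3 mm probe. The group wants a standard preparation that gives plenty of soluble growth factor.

It is tempting to pick one sonication setting, test whether a run-off incubation helps there, and make the answer our rule for the strain. But the answer can change with energy. Even BL21 Star, which does well without run-off at optimal lysis, benefits from it at double the dose. I need to vary the two together.

1. I will harvest both exponential and stationary cultures and resuspend each in 1.3 ml of buffer per gram.
2. I will sonicate 1 ml portions on ice at 50% amplitude, pulsing for 10 seconds and resting for 10. Taking dose as joules over milliliters, I will aim for 270, 540 and 1,070 J/ml, roughly half, once and twice the expected optimum.
3. Every lysate will get DTT to 3 mM and a 10-minute spin at 12,000 × g and 4°C.
4. I will split each supernatant. One half gets flash-frozen immediately, while the other spends an hour at 37°C and is spun again before its supernatant is frozen.
5. All twelve extracts will go into triplicate reactions for 20 hours at 30°C, and I will quantify soluble growth factor.
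6. For each harvest and dose, I will calculate yield with run-off over yield without it, then test the interaction between energy and run-off by ANOVA.
7. I will choose the highest-yielding combination and confirm it from a fresh culture.

I expect ratios above one at the top dose, but a large ratio there may only mean that a poor extract has partly recovered. Moderate energy with direct freezing could still give the most protein. Nor can GFP stand in for my target, since in this strain it can favor run-off where a human protein does not. Support for the rescue covers few proteins, so my own measurements must establish how much it matters here.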